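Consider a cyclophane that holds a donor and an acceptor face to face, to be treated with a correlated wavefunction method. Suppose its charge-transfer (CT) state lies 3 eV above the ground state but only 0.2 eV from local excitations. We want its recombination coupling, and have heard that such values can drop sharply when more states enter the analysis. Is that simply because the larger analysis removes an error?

The 0.2 eV spacing matters, since close states mix readily. Calculated states are rotations of charge-localized ones, so fragment charge difference (FCD) seeks the reverse rotation by diagonalizing the donor-minus-acceptor charge matrix q.

For two states, tan 2θ = 2q₁₂/(q₁₁ − q₂₂) and |V| = |ΔE sin 2θ|/2. With weak mixing and a charge difference near 2, this becomes |V| ≈ |ΔE q₁₂|/2. Any error in q₁₂ is thus scaled by the whole gap.

Now extend q over the ground state and all low excitations. Its eigenvectors U give H = UᵀEU, with E the diagonal energy matrix. Charge distinguishes only the blocks near 0 and ±2, so rediagonalize H within each. Elements joining the blocks are the multistate couplings.

For a donor–buckybowl complex, these can be some thirty to a hundred times smaller for recombination, while separation shifts modestly. Local excitations leaking into q₁₂ would plausibly account for that, but the derivation leaves room for multistate underestimates. Since laboratories reach varying results, calculate the cyclophane both ways, then with several extra states. If the schemes disagree, proceed with the multistate coupling and state the range.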